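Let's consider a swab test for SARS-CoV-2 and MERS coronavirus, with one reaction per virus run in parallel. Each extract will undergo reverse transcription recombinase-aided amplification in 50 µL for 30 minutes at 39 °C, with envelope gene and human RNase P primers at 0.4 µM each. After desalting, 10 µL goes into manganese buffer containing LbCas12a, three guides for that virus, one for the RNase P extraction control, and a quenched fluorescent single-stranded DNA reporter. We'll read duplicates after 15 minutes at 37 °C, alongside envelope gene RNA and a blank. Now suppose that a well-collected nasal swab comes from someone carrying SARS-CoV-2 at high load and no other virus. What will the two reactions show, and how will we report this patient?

Both reactions will fluoresce, and we cannot report which virus, if either, this patient carries. Human RNA is the cause, through our own extraction control. A well-collected swab supplies plenty of RNase P template, which we amplify in both tubes. Its guide then activates Cas12a, which cuts the same reporter that the viral guides use. The MERS reaction therefore lights up without MERS, as would both reactions from a healthy person. Our blank lacks human material, so it will stay dark and give no warning. We should call the run uninterpretable and retest with the RNase P guide in a separate well, expecting SARS-CoV-2 positive, MERS negative and control positive.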